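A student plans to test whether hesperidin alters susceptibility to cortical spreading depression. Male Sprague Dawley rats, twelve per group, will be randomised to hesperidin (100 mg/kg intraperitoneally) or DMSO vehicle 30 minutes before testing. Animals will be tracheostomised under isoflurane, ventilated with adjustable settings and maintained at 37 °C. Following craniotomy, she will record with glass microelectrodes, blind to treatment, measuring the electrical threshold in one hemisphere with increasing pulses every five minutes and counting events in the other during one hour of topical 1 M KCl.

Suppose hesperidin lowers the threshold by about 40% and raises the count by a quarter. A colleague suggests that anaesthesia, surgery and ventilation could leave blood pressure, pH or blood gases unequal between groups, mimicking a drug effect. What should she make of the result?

Let's start with what this assay was built on. Electrical thresholds and KCl counts were worked out largely in anaesthetised rats, and they rely on a smooth, uninjured, well-perfused cortex with steady temperature and blood gases. We have that kind of animal, warmed, with a secure airway and adjustable ventilation.

Could physiology still fool us? Carbon dioxide and pH do affect excitability, and anaesthetic depth affects susceptibility. But to lower the threshold by 40% and add a quarter to the count, we would probably need a substantial, sustained difference between groups. Both get the same surgery, anaesthetic and vehicle, with random allocation and blind recording, so ordinary drift should mostly add scatter.

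Randomisation wouldn't protect us if hesperidin itself disturbed physiology, so let's follow that through. Its most plausible effect is a modest fall in blood pressure. Low pressure slows recovery from each wave, which tends to reduce the hourly count, whereas ours rose. If it depressed breathing, the ventilator would compensate, and retained carbon dioxide would tend to suppress events anyway. Neither route readily gives our pattern.

So we should read the result as hesperidin increasing susceptibility to spreading depression at this dose under isoflurane, supported by two measures in separate hemispheres. The colleague's explanation is unlikely. Recording arterial pressure and gases, and ventilating to a carbon dioxide tension of roughly 35 to 40 mmHg, would document that, though the experiment still wouldn't tell us whether the drug acts directly on cortex.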